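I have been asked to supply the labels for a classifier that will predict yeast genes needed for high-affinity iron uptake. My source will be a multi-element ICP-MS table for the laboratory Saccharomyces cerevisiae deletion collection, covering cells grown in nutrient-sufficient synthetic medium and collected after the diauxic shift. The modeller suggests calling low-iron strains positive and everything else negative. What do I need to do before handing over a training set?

That rule could put FET3 and FTR1, the uptake system itself, among my negatives. Under these conditions their deletions leave iron statistically unchanged while molybdenum climbs by a fifth to twofold. Losing CTR1, which supplies the system's copper, at least doubles Mo. So I need the Mo column.

I'll pull strains with high Mo, low Fe or low Cu against the collection median, at a false discovery rate of 0.05. This selection hasn't been benchmarked against other searches, and it also catches some mitochondrial, vacuolar ATPase and transcription mutants, so those strains aren't positives yet.

I'll request chelator sensitivity, iron-regulon induction, rescue by iron or copper, and glycerol growth with and without each metal. I must judge these together, since uptake mutants can respire badly and mitochondrial faults can switch on the regulon.

My negatives need care too, because some iron-related deletions don't move Mo either. Confirmed strains will go in as positives, and untested ones will stay unlabelled. Every high-Mo strain goes to the bench, however ordinary its iron.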